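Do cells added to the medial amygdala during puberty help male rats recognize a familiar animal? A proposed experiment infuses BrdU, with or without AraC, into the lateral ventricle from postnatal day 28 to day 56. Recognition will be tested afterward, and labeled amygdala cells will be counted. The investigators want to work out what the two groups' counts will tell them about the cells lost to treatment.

A labeled count arises from cells that divide, take up BrdU and survive. Write the vehicle mean as V = N × f, where N is the number of surviving new cells and f is the fraction labeled. If AraC removes a fraction k, and we assume that it leaves f unchanged, the treated mean is A = N × (1 − k) × f. Hence k = 1 − A/V.

In rats, ventricular BrdU makes f nearly zero laterally, so V reveals little about N and the ratio is unusable. Ventricular AraC also leaves medial amygdala counts about unchanged, so normal recognition would be uninformative. Limited spread from the ventricles is the likely explanation for both.

Obtain a usable f by injecting both groups with BrdU, conventionally 50–200 mg/kg intraperitoneally daily throughout treatment. Estimate k first in a few rats at the planned age, dose and duration, in both the amygdala and a periventricular positive control. If only the control falls, try local infusion and measure again. Test recognition only with a regimen that demonstrably lowers the amygdala count.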